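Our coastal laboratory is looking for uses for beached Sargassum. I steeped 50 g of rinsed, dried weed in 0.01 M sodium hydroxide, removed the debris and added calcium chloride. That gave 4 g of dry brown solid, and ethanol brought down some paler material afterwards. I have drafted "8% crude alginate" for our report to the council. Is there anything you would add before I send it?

Change that line to "8% CaCl₂-precipitated solids, alginate content undetermined". Even the word "crude" claims too much. Such weak alkali can release fucoidan with little alginate, and calcium brings down a mixture in which alginate may be a minor part. The true yield could be several times lower. That expectation comes from scant evidence in kelp, so check your Sargassum directly.

Wash, dry and reweigh both solids, then send them for acid hydrolysis and anion-exchange chromatography. Request mannuronic acid, guluronic acid, fucose and glucose, plus ash and a known alginate as a recovery control. Include the pale material because some alginate may have escaped the calcium.

For each solid, total the two recovery-corrected uronic acid mass fractions and multiply by 0.907. Multiply that by its dry mass in grams, divide by 50, and multiply by 100 for percentage yield from rinsed, dried weed.

Then name each product for what it contains. If fucose dominates the brown solid's sugars, describe it to the council as a fucose-rich precipitate.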